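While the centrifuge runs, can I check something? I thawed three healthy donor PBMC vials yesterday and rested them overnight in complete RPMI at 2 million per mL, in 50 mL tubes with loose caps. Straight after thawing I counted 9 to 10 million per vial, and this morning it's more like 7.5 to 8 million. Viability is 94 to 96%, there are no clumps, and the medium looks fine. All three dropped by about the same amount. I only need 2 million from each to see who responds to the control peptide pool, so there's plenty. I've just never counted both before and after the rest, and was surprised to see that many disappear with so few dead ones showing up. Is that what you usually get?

Yes, that's normal. You've recovered about 80%, and losing roughly 10 to 30% during an overnight rest is routine for thawed PBMCs. With viability around 95%, no clumps and three donors behaving alike, those are good thaws.

Some cells injured by freezing still exclude dye straight after thawing, so they count as live, then die overnight. They break into fragments or get cleared by monocytes, so many never appear as dead cells in the morning. Viability only describes the cells still intact enough to count. A few monocytes also stick to the tube.

Go ahead with your 2 million per donor, using this morning's counts. For future experiments where numbers are tight, budgeting on 70% of the post-thaw count leaves a sensible margin.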